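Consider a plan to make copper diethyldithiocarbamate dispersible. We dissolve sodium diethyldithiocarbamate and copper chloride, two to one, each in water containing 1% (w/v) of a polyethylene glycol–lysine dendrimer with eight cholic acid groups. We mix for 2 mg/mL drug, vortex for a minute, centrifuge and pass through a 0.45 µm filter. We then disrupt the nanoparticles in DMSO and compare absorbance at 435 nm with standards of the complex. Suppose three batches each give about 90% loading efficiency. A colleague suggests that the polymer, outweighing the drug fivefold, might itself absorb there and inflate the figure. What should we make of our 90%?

The colleague's concern depends on whether the polymer has anything that absorbs blue light. Polyethylene glycol, lysine amides and cholic acid have no extended conjugation, so their absorption lies in the far ultraviolet. Copper diethyldithiocarbamate, by contrast, has an intense charge-transfer band near 435 nm, with a molar absorptivity of roughly 13,000 per molar per centimetre.

The numbers show how much interference would be needed. At 2 mg/mL the complex is about 5.6 mM, so a hundredfold dilution in DMSO should give an absorbance of roughly 0.7 in a 1 cm cell. The polymer is then at 0.1 mg/mL. To inflate a true 80% to an apparent 90%, it would have to contribute about 0.07, equivalent to an absorbance of about 7 in the original 1% solution. That solution would be intensely yellow, far beyond any faint tint from synthetic impurities. Scattering should also be negligible once DMSO has dissolved the particles. Nor would copper bound to the polymer help much, since such complexes absorb far more weakly and dithiocarbamate competes strongly for the metal.

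A second possibility is that unincorporated complex is counted as loaded. However, the free complex is practically insoluble in water, so very little can be dissolved, and centrifugation and filtration remove the coarse precipitate. Fine particles that pass the filter are most likely polymer-stabilised, which is the intended product, although absorbance cannot reveal their internal structure.

The 90% can therefore be taken at face value: about 1.8 mg/mL of the theoretical 2 mg/mL is recovered as a filterable dispersion, corresponding to roughly 15% drug by weight of drug plus polymer if all the polymer is recovered. A polymer-only blank at the same dilution would readily answer the colleague, and it should read essentially zero.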